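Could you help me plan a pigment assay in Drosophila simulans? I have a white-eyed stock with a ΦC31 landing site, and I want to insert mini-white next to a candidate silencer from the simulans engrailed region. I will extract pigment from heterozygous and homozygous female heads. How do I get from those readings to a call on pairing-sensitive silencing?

Pigment depends on how the reporter itself responds to a second copy, as well as on your fragment. At some D. melanogaster sites, an empty split mini-white rises severalfold to about tenfold in homozygotes, so expecting twofold can hide silencing. That may not carry over to your simulans construct, so measure its baseline.

Insert the empty reporter at the same site, and collect background-subtracted readings from equally aged females of all four genotypes. Divide the candidate's heterozygote/homozygote ratio by the control's. Read values near 1 as little or no pairing-sensitive silencing, and pursue the candidate if it scores higher.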